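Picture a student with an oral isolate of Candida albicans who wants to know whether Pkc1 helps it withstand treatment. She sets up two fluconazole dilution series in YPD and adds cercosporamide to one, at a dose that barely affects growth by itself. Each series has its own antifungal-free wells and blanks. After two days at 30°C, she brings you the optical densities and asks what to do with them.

Growth in a well containing two compounds reflects both what they do to the cell and whether they interfere with each other. So we always ask which pair is in the well. Had she used terbinafine, I would send her back for staurosporine. Cercosporamide can miss Pkc1's contribution with terbinafine, and it reportedly even shields hypersensitive mutants from that drug.

But her drug is fluconazole, which cercosporamide is known to enhance. She has a compatible and relatively selective inhibitor, and she can analyse the plate as it stands.

Have her subtract the blanks and divide each reading by the antifungal-free control from the same series. That removes the small cost of the inhibitor itself. In each series, she then finds the lowest fluconazole concentration at which relative growth is 0.2 or less. We call that the MIC80. If cercosporamide clearly lowers it, she has evidence that Pkc1 supports fluconazole tolerance in her isolate. As with any inhibitor experiment, genetics would make the attribution firm, but nothing about this pairing needs redesigning.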